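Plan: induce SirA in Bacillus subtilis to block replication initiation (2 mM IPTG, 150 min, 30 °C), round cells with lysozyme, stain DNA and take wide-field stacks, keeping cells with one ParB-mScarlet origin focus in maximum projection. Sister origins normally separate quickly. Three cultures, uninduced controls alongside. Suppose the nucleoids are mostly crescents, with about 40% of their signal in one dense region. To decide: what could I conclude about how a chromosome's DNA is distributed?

Counting origin foci works in ordinary rods because replicated origins move apart, so the first question is whether your cells keep that property. Two unresolved origins, or two overlapping in projection, would pass as one. However, SirA blocks initiation, 150 minutes should let most existing rounds finish, and sisters have ample time to separate before rounding. Hidden copies would have to be common to produce your majority pattern, whereas they are probably a small minority. Fewer foci than in your uninduced controls would confirm that the block worked.

Reading brightness as DNA amount also assumes roughly proportional staining and limited blur, which is easiest in thin specimens. Rounded cells are thicker, so out-of-focus light and your choice of boundary will shift the percentage. They are unlikely to create a dominant dense region from uniform DNA, although a crescent seen end-on can mimic one in projection. Measure summed, background-corrected intensity in the stacks.

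You could conclude that single chromosomes in these arrested, rounded cells are typically crescent-shaped and unevenly packed, with roughly 40% of the DNA in one dense region. Its position relative to ParB would tell you whether it lies near the origin. The result would not establish the same fraction in growing rods.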